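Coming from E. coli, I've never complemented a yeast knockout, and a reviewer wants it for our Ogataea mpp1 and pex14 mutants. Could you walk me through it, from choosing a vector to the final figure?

Integrate one copy of each gene under its own promoter, since replicating plasmids are unstable and excess Pex14 itself disrupts import.

- Clone the ORF with about 1 kb upstream and 300 bp downstream into a pHIP vector with an unused marker, removing any existing expression promoter.
- Linearise within the native promoter and electroporate about 1 µg. Recover for 2 to 3 hours, then select on YPD with 100 µg/mL zeocin or nourseothricin.
- Check junctions by PCR and copy number by qPCR, as random and tandem insertions are common. Keep three clones.
- Spot tenfold dilutions from OD600 1 on glucose and 0.5% methanol minimal plates for 2 to 4 days (37 °C for O. polymorpha).

Show wild type, empty-vector mutant and complemented clones on the same plate, adding GFP-SKL images to demonstrate restored import for pex14.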